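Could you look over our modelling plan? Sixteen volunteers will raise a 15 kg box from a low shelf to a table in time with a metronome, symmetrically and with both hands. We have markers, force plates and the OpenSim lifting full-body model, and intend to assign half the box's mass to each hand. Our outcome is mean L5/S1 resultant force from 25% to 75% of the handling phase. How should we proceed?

Your plan suits that outcome. Hand forces based on mass inflate and shift lumbar peaks at pickup and placement, but your window covers only the middle half of handling. There, expect L5/S1 force within about 0.1–0.2 kN of what measured hand forces would give. Results do differ between labs, so look at the vertical pelvis residual in a few trials to confirm that it has no spikes inside your window. Apply F = −(m/2)(a − g) to each hand, using box mass m, hand acceleration a and gravity vector g, and go ahead without load cells.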